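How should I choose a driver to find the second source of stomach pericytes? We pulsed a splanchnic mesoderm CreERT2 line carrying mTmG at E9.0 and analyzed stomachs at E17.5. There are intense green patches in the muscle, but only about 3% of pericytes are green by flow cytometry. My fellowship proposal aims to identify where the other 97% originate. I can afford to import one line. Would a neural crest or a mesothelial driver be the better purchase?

Spend the money on a second reporter first, because your data do not yet establish a second source. The 3% is a lower bound on your lineage's contribution. Unlabeled pericytes could descend from the same progenitors in which mTmG simply failed to recombine. One Rosa26 reporter can mark upwards of ten times as many cells as another after a short pulse, and intense muscle fluorescence says nothing about that efficiency.

Obtain R26R-EYFP, breed EYFP/mTmG parents, and mate them to driver heterozygotes. Repeat your induction in several litters. Within each, compare the labeled fraction of live stomach cells between reporters, then the labeled fraction of pericytes. Confirm pericyte identity in thick sections using anti-GFP and independent markers, and check for leak without tamoxifen.

If pericyte labeling rises substantially, part of your supposed second lineage was an artifact of the reporter. If it stays low, another origin remains possible but needs its own positive trace. Evidence favoring EYFP is narrow, so test the ranking with your driver, and do not multiply your 3% by a borrowed ratio.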